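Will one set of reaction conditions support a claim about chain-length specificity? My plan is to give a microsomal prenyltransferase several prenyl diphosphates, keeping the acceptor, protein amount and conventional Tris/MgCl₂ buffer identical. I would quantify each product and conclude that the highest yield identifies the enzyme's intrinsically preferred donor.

The single magnesium concentration stands out, because it limits your conclusion to that buffer. For human UBIAD1 in insect-cell microsomes, supplementation suppresses product from 100 nM geranylgeranyl diphosphate but stimulates the geranyl and farnesyl reactions. Treat that as a risk for your enzyme, since outcomes differ across labs, and purified, yeast-expressed UBIAD1 with 10 µM of the long donor favours magnesium and a lower pH. Titrate every donor at 0, 0.1, 1, 10 and 30 mM added MgCl₂, and compare pH 7.0 with 8.5. Report both shared-buffer and individually optimised rankings, with magnesium specified.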